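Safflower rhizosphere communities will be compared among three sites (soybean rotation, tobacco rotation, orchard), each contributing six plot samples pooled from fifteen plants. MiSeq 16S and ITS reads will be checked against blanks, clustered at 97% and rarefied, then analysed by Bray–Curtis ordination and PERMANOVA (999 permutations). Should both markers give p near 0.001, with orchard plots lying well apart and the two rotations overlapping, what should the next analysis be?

Let's start with what that p value tells us. With 999 permutations, 0.001 is the smallest value available, so the site labels explain the distances better than almost any reshuffling. It doesn't tell us which sites differ or by how much.

Could unequal spread be responsible? PERMANOVA does respond to dispersion, but we have six plots in every group, and balanced designs are fairly robust to it. For spread alone to explain the result, we would expect a diffuse cloud and a tight cloud around much the same centre. Instead, the orchard plots sit well apart for both markers. We can report a dispersion test alongside, but even a significant one would not erase that displacement.

Next we ask what the groups represent. Each land use occurs at one site, so our plots replicate sites, and soil or location could contribute as much as cropping history. That limits our explanation of the difference, while leaving the comparison among these three sites intact.

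We should also be careful with the overlap. The orchard contrast probably dominates the first axes, so a smaller difference between the rotations could be hidden on later ones. A direct comparison using the full distances settles that.

So we accept a real compositional shift, driven mainly by the orchard, and move on to locating it. We run the three pairwise PERMANOVAs for each marker, reporting R² and adjusted p values, and remembering that six against six allows an exact p no lower than about 0.002. We expect both orchard contrasts to be strong and the rotation contrast to be weak. Then we identify the responsible genera with a compositional method such as ALDEx2 or ANCOM-BC on unrarefied counts, with FDR control, giving priority to those that separate the orchard from both rotations. If soil chemistry is available, we relate it to that separation.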